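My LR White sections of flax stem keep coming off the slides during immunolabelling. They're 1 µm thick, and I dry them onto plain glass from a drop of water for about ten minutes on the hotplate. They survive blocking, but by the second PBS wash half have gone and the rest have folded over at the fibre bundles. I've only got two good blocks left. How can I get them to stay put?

Switch to adhesive slides and dry the sections for much longer. Plain glass grips LR White poorly, and ten minutes can leave water beneath the fibre bundles, which swell and lift during washing.

1. Use Vectabond-treated, aminosilane or positively charged slides. Poly-L-lysine is a reasonable alternative.
2. Float sections on clean water at about 50 °C until flat and dry, then leave them overnight at 37 to 40 °C. Wrinkles give buffer a way underneath.
3. Ring them with a hydrophobic pen and keep the slides horizontal in a humid box during labelling.
4. Wash with three five-minute changes of PBS, pipetting beside the sections and drawing liquid off from the edge. Omit detergent and shaking.

To spare your good blocks, run sections from a poorer one through a mock protocol without antibodies. Inspect them before wetting. If the bundles are already puckered, use a fresh knife edge, trim a smaller face and try 0.5 µm. If the fibres crumble or separate from the resin, infiltration was probably poor, and another region of the block may be better. If flat sections still lift, try chrome alum gelatin slides, checking background with a no-primary control.

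Just 0.1 mm of block gives about a hundred sections, so cut spares while it is aligned and store them dry.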